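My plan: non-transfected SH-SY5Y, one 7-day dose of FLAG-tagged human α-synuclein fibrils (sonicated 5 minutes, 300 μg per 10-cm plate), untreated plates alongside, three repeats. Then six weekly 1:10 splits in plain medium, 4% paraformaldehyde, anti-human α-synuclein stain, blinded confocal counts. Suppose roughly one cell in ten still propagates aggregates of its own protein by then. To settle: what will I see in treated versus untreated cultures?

Let's start with what seeding assays usually rely on: neurons or overexpressing lines with plenty of α-synuclein. Our cells express little and keep dividing, which could extinguish aggregates. But we have supposed that a tenth still propagate them, so low expression mainly gives us a dim background.

Next, our antibody also recognises the input fibrils, which can linger in non-dividing neurons. Could leftovers fool us here? Six 1:10 splits give a millionfold dilution, taking 300 μg to roughly 300 pg per plate even with no washing losses or degradation. Realistically we retain far less. That might leave an occasional speck, but hardly conspicuous inclusions in a tenth of millions of cells. The FLAG tag lets us confirm this with a co-stain.

So we should see bright cytoplasmic α-synuclein puncta or inclusions in roughly one treated cell in ten, perhaps clustered where daughter cells have inherited seeds. These should be essentially FLAG-negative, because they are built from the cells' own protein. The other treated cells and the untreated cultures should show faint, mostly diffuse staining, with few or no comparable aggregates.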